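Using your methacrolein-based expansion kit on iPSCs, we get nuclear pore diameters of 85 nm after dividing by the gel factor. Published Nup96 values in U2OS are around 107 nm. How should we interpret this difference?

The likeliest explanation is that the pores expanded less than the bulk gel. Your value is about 20% low, and dense complexes can resist expansion after heavy fixation or prolonged anchoring, even when the gel swells normally. That assumes you labelled Nup96, since 107 nm describes the ring formed by its tagged C terminus.

I would check the following, with the quickest first.

1. Confirm that the labels are comparable. WGA and mAb414 recognise nucleoporins that include those nearer the central channel, so a smaller diameter could be correct. A different Nup96 epitope can also shift the value, as can antibodies applied before expansion.
2. Match the measurement. Fit circles through the intensity peaks of face-on pores, using a hundred or so across several cells. Tilted pores, inner-edge measurements and blur in barely resolved rings all bias the diameter downwards.
3. Verify the factor at imaging. A gel measured in water shrinks in buffer or as it dries, so you would be dividing by too much. Distances between the same landmarks before and after expansion give a better local factor, although they cannot prove that the pores kept pace.
4. Run U2OS alongside your iPSCs with identical fixation, labelling and analysis, ideally using the tagged Nup96 line. This is the most informative test, because about 85 nm in both points to the method.

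If both are small, fix for only 10 to 15 minutes in formaldehyde without glutaraldehyde. If anchoring is a separate step, try 0.1% methacrolein at 37°C for 7 to 10 minutes and wash promptly, since longer treatment can restrict expansion, probably by overfixation. That window suits centrioles and may differ for your pores, so compare 3, 7, 10 and 20 minutes. Then compare your current homogenisation time with twice that. Dense iPSC colonies may need the longer treatment. If the methacrolein goes into the gel mix, those anchoring times do not apply, so try halving it, watching for signal loss. A corrected diameter that rises towards 107 nm supports incomplete expansion.

If U2OS gives about 107 nm while iPSCs stay at 85 nm despite adjusted anchoring and stronger homogenisation, a biological difference becomes plausible. Pores do constrict when envelope tension falls, but this would be a large change for the Nup96 rings, so confirm it by STORM or STED in unexpanded cells. Until then, report 85 nm as an apparent diameter scaled by the gel factor.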